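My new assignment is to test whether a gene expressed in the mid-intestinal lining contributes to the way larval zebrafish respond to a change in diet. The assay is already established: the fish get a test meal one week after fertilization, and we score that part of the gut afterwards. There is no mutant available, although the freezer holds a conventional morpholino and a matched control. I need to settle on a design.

I need the gene suppressed at a week old, which is too late for egg injection to be dependable. Fortunately, the specialized mid-gut enterocytes engulf whatever fluid passes them, and sufficient plain morpholino escapes their endosomes to be useful. A bath will therefore do, without needles or carriers.

I'll keep sibling groups in 20 µM test or control oligo from day 6, offer the meal 24 hours later, and leave the oligo in throughout. I can only expect partial knockdown, restricted to those cells. With so little precedent, I'll measure it there before interpreting anything.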